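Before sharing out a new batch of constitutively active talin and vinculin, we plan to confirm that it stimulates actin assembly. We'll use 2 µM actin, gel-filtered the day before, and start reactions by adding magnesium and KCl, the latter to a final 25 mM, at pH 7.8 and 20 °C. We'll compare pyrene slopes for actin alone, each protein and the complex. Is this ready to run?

Many would ask about old actin oligomers seeding the reaction, but your fresh gel filtration deals with that.

I paused instead at mammalian proteins being given salt at room temperature. A system taken away from its native conditions can lose the support that lets it withstand an inhibitor, and then appear dead. For this pair, 75 mM KCl silences nucleation at your temperature and pH. It remains strong in 100 mM at 37 °C and pH 7.0, probably because a richer supply of nuclei makes up for screened binding.

That false negative requires enough salt to suppress the interaction, and you stop at 25 mM. There, at 20 °C and pH 7.8, an active complex nucleates strongly, which makes these the right conditions for checking a batch. Go ahead as written, divide each maximum slope by that of actin alone, and look for the complex to stand clearly above either protein.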